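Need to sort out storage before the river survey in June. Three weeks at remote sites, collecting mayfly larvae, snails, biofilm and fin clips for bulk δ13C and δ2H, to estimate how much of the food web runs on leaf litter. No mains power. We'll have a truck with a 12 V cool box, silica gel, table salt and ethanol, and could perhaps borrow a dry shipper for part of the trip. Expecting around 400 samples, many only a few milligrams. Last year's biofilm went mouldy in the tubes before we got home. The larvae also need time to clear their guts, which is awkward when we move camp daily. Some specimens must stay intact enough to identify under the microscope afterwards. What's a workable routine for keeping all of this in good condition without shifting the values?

I'd dry the isotope samples over silica gel and keep separate identification vouchers in 80% ethanol. Ethanol extracts lipids and can shift both isotopes.

Sort larvae on arrival and hold them for 12 to 24 hours in shallow pots of filtered site water, with mesh above the bottom to keep them off their faeces. They can travel in the cool box at about stream temperature. Photograph any you can't match to a voucher before drying.

Remove snail shells, rinse and blot fin clips, and pool tiny larvae by taxon, aiming for 2 to 3 mg dry. Spread biofilm thinly on foil after settling and decanting, since wet pellets go mouldy. Put everything in open, labelled tubes or trays inside airtight boxes, allowing at least ten times the wet sample mass in indicating gel. Check daily and cap only when brittle, usually after two or three days. Take about 5 kg of gel, which you can regenerate gently on a stove.

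Use the dry shipper for biofilm that won't dry, provided its hold time covers the trip home. Salt is a fallback for fin clips only.

Collect leaf litter and a full, tightly sealed vial of water at each site, because water contributes to tissue hydrogen. Ask the lab about lipid extraction, removing biofilm carbonate and correcting for exchangeable hydrogen.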